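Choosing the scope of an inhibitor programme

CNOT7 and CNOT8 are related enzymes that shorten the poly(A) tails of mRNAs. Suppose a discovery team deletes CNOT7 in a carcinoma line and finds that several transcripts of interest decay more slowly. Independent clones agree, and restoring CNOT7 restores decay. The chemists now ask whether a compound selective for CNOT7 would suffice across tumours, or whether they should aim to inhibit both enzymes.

Measure CNOT7, CNOT8 and their other relatives in the exact stock that was edited before choosing a compound profile. Use RT-PCR and immunoblotting, with an expressing line to prove that each assay works.

If CNOT8 was already missing, the knockout left the cells without either enzyme. The clones would still agree and rescue would still succeed, yet a selective drug might do little in tumours that make both. Unedited lines can have such gaps. FASTKD2 can be absent from HAP1, for example, though the evidence is mixed across laboratories and each stock needs its own test.

Where CNOT8 is absent, introduce it or empty vector into both parent and knockout, or repeat the deletion in a line expressing both enzymes. A weaker knockout effect with CNOT8 present supports compensation and favours inhibiting the pair.

Next, blot the family in the clones and rescued cells. A drop in CNOT8 could inflate the apparent importance of CNOT7, while an increase could conceal some of it. If the relatives are present and steady, the data support pursuing selectivity in this background.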